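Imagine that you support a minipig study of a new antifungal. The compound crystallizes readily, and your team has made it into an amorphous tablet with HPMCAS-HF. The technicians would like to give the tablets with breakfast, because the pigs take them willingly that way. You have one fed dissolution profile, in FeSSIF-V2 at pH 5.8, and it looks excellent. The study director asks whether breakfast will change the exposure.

Your single profile cannot settle that. This polymer can release well at pH 5.8 and scarcely dissolve at 5.5, leaving the drug to crystallize inside a soaked tablet. The concern comes from limited evidence in fed cynomolgus monkeys, whose intestines sit around pH 5–6. It may not carry over to pigs, so find out how low their fed intestinal pH goes.

Meanwhile, run tablets in triplicate in otherwise identical FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, for five hours at 75 rpm. Include FaSSIF and a crystalline control. Measure crystalline solubility in each medium, load at least twice that amount, and divide your dissolved concentrations by that solubility. Then look for crystals in what remains.

Suppose the ratio stalls around 1 or lower at pH 5.0–5.5, while the control is unaffected by pH. Tell the director that breakfast could reduce exposure and greatly postpone the peak, especially if you found crystals. Verify that by dosing both formulations fed and fasted, with sampling to 48 hours that covers hours 8–24.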